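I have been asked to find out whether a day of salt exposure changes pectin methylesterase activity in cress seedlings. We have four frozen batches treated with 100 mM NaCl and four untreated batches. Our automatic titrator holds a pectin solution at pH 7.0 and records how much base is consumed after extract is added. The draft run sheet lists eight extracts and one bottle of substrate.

That bottle would give every extract the same surroundings. If salt stimulates existing enzyme, as it appears to in Arabidopsis, I would get equal slopes and miss it. The salt has to go into the titration vessel.

I will extract with 500 mM KCl, avoiding NaCl, then titrate equal aliquots of each extract with and without 100 mM NaCl, subtracting matching boiled blanks. Paired rates will tell me whether cress PME responds. For evidence from the living seedlings, I also need 2F4 blots of their wall pectin, where activation predicts more de-esterification.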